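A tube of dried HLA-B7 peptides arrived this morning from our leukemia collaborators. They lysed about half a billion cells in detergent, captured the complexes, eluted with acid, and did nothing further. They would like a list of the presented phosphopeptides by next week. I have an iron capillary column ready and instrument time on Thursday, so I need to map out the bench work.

Nobody removed DNA, which could stop up my column. I'll begin with 5 U Benzonase in 100 µL of 20 mM Tris (pH 8) and 2 mM MgCl₂ for an hour at 37 °C, then add phosphopeptide standards and dry.

Cleanup is the big decision. My habitual C18 could cost me hydrophilic peptides and leave detergent and polymers to quench ionization, so I'll use hydrophilic interaction chromatography. That means 10 µL polyhydroxyethyl aspartamide in a tip, rinsed and primed with 90% acetonitrile/20 mM ammonium formate, pH 3. The sample goes into 10 µL of 200 mM ammonium formate, gets 90 µL acetonitrile, and goes on. I'll wash with 100 µL priming solvent and release it with two 100 µL volumes of 50% acetonitrile/0.2% acetic acid.

After drying from methanol, I'll esterify twice in the hood with 80 µL anhydrous 3 M methanolic HCl. Fifteen minutes each time gives nearly complete conversion with few byproducts. Fe-NTA comes next.

Phosphopeptide recovery from these tips is poorly documented, so I'll check my standards before enriching.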